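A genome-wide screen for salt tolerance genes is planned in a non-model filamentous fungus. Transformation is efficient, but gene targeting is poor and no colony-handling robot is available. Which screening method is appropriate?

Pooled random insertional mutagenesis with a sequencing readout is the best fit, ideally using barcoded insertions as in RB-TDNAseq. It requires neither gene targeting nor colony picking.

Deliver a barcoded marker by Agrobacterium if possible, since this tends to give single insertions, and check about 20 transformants before scaling up. Aim for five to ten insertions per gene, typically several hundred thousand transformants or more, and map barcodes to insertion sites once.

Grow four replicate pools, with a few hundred spores per mutant, on plain medium, on enough NaCl to reduce growth by 30 to 50%, and on osmotically matched sorbitol to separate ionic from osmotic effects. If the fungus sporulates on all three, use agar and sequence barcodes from the inoculum and the new spores, since mycelium from liquid can give poorly reproducible scores. The plain control filters out general sporulation defects. Otherwise, sequence before and after about five doublings in liquid. The better format may vary by species, so pilot for replicate agreement. Trust genes where several independent insertions agree, and confirm them by complementation or Cas9 disruption.

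Check first that the fungus makes uninucleate spores, or can be purified to homokaryons, because wild-type nuclei mask recessive defects.

Other methods are better in particular cases:

- Sequencing insertion junctions directly, without barcodes, is simpler if only one or two conditions will ever be tested.
- A pooled CRISPR knockout library gives more even coverage if Cas9 works well and the genome is annotated, and it needs only end joining.
- Chemical or UV mutagenesis followed by genome sequencing suits a search for increased tolerance, since survivors can be selected directly.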